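A sensor builder would assume that testing every aptamer, a short target-binding DNA strand, at one temperature is fair. Yet on transistors that sense refolding, a working strand can go silent at one temperature and signal at another, probably because its resting shape shifts. My note from this reading is that a common setting can suit candidates unequally.

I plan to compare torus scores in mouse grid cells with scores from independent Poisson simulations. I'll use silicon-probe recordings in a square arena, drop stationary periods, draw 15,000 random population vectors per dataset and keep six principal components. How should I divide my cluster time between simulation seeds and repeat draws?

Before counting repeats, I notice that two differently generated things pass through one filter. Whichever it suits will look better, and repetition only makes that advantage more precise.

My sampling rule corresponds to the temperature, and my datasets to the strands. The direction has to come from what is known in foraging rats: recordings largely lose their torus under random sampling and show it in the most active vectors, while plain Poisson cells do the opposite. High activity probably marks reliable oscillation peaks in the one and chance spikes in the other. For mice this is only a suspicion, but I could end up confidently underrating the real cells.

So my main analysis will take both the 15,000 most active and 15,000 random vectors from every dataset. I'll add a simulation whose rates all follow one shared oscillation, with frequencies from my own spike spectra, which should respond to selection as the recording does. I'll budget about 20 simulations and random draws, process all subsets identically, and report both rankings.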